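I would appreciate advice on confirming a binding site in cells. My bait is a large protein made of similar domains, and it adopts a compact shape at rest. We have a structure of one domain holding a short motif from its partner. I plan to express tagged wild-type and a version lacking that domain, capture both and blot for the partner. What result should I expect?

Start by mapping your deletion against the contacts that keep the protein compact. If it borders them, the protein is mostly closed and other domains could recognise the motif, expect recovery to rise. Wild-type would be a masked baseline, and the newly exposed sites can outweigh the missing one. Expect loss if the site is unique, and equal or lower recovery if the protein is already open.

Normalise to captured bait across three or more experiments. If binding persists or grows, keep your structure, test the other domains as short fragments, and check that mutating the partner's motif eliminates the signal.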